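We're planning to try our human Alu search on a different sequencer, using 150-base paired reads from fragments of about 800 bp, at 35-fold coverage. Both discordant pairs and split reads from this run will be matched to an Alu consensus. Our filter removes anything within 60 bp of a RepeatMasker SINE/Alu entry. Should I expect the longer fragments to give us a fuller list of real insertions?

You are extending how far the measurement can see without extending the zone in which known objects are ignored. That tends to turn familiar background into apparent discoveries. Your zone also follows a database category, and a matching algorithm knows nothing about categories.

An ordinary fragment can have one end in unique DNA and the other in a reference Alu. If its length is unusual, it looks discordant and suggests an insertion well beyond 60 bp. Meanwhile, reads from 7SL RNA genes and pseudogenes resemble Alu through common descent, but those loci are listed under srpRNA. I would expect some of any apparent gain to be false, although I can't say how much on this instrument.

Build two masks. The first covers 7SLRNA annotations plus 200 bp on each side and applies to every call. The second covers reference Alus plus one fragment length, taken from an upper percentile of the new libraries, and applies to pair-only calls. It will hide a lot of genome, so exempting uniquely anchored split reads matters. That exemption holds for long reads, however, and yours are shorter. Test split-read calls beside reference Alus by PCR, and keep a narrow mask for them if artifacts persist.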